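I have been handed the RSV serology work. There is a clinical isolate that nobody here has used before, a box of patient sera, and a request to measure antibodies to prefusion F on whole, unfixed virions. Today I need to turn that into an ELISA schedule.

My first instinct, like anyone's, is to leave the plates coating in the fridge. But many RSV isolates last better at 20 °C than at 4 °C. If mine is sensitive, a day of chilling could erase much of its prefusion signal, and a total F control would tell me nothing was wrong. I'll coat for an hour or two at 20 °C and carry straight on. I can't be sure how bound virions behave, so I'll only consider the fridge after checking with a prefusion-specific antibody that the signal survives the entire stay.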